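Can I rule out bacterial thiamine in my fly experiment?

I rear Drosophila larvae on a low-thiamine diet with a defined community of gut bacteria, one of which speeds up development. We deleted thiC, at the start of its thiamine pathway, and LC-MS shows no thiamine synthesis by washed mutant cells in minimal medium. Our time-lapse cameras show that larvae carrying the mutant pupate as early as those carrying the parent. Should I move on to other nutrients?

Best answer: Deleting an early gene and checking in culture is usual, but it leaves the later enzymes working. Food or neighboring bacteria could supply the pyrimidine precursor HMP, letting your mutant finish thiamine inside the larva. Delete the downstream gene thiE in the same parent and compare all three strains in flies. Also culture each with and without HMP, measuring thiamine. If only the thiE deletion delays pupation, and HMP restores production in the thiC mutant but not the thiE mutant, thiamine made from outside precursor probably matters. Until then, its role is unresolved.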